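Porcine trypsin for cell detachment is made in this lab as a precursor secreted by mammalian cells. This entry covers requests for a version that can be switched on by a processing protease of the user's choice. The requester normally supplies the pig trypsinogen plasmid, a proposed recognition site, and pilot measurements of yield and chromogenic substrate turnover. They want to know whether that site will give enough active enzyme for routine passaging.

A quick pilot can wrongly condemn a good site if that site replaced the acidic propeptide. Losing this segment can lower yield and cut specific activity severalfold.

1. Assemble signal peptide, whole native propeptide, new site, mature trypsin, and tag. Cleavage exactly at the mature N-terminus removes the propeptide anyway, so keeping it adds nothing to the product.
2. Run any version lacking the propeptide alongside this one before rejecting a site. Support comes from few constructs, so the benefit needs confirming for pig trypsin and your activator.
3. Report yield and activity per milligram separately. When both are low, suspect the scaffold, since purified protein is not necessarily activatable.
4. Sample over time with and without activator, because the plateau determines the incubation. Divide treated by untreated Vmax to measure the switch.
5. Immunoblot for propeptide removal and sequence the N-terminus, because a misplaced cut can leave inactive enzyme.
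6. Test likely contaminating proteases, and activate without serum or enterokinase. Serum inhibits many proteases, and enterokinase can still trigger this precursor.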